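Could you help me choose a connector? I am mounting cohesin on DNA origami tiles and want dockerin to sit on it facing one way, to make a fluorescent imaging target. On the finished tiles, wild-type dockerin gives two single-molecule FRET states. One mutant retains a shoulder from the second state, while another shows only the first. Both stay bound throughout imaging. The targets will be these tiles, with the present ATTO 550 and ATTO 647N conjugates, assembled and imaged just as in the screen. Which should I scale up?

Most people would first pick the mutant with the single state, and for your targets that is the right choice.

I would hesitate if you meant to leave the fluorophores off afterward. A label can destabilize one way of binding, so that a mutation gets credit for a block it cannot maintain alone. Seeing two states in wild type would give no protection, and you would need an independent measurement of the mutant with and without labels. But your product keeps the same conjugates, tiles and imaging conditions. You have already measured the thing you will use, and any help from the dyes will carry over.

Here is the plan.

1. Keep traces with single-step bleaching, so that each represents one complex.
2. Count the molecules in each state, and report the unwanted count divided by the total, with a binomial confidence interval.
3. If the upper limit meets your tolerance, scale up that mutant.
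4. Run your normal FRET check on the new batch, recording the result as a property of the labeled assembly.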